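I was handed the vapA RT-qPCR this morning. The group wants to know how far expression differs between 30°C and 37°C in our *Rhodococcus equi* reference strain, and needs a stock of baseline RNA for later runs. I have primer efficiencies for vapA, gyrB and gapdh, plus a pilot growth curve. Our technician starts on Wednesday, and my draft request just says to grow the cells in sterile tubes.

Everything gets divided by that baseline, so what could raise it? "Sterile tubes" will probably get me plastic, which can lift vapA mRNA by tens of times at 30°C. A contrast of a couple of hundredfold could then look like threefold. Naming a brand won't protect me, because lots differ. I'll write "glass" beside every vessel, starters included.

Starters will grow overnight in brain heart infusion, pH 7, at 30°C and 200 rpm. We'll dilute to OD600 0.1, with 3 ml per loosely capped 16 mm glass tube and three independent cultures per temperature. We'll harvest at matching growth phase, confirm that pH hasn't dropped, and stabilize RNA promptly. A quick spin in plastic is fine.

For each gene I'll calculate Q = A^(Cq of 30°C glass − Cq of test), with A the measured amplification factor, then divide vapA's Q by the geometric mean for gyrB and gapdh. I expect a contrast on the order of a hundredfold.

The vessel evidence is from one laboratory. If anyone wants disposables, I'll check each lot against glass first.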